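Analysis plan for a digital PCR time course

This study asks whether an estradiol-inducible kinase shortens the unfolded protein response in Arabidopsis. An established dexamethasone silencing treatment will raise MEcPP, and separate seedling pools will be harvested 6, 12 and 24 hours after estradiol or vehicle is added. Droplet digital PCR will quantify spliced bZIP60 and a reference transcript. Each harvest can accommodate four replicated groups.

A hasty analysis would attribute any earlier decline to the kinase, although estradiol itself can depress this marker with silencing and MEcPP unaffected. Because that effect is poorly characterized, we will measure it at every harvest.

From the first run, the parent lacking the kinase construct will take the place of unstressed controls. Both genotypes will receive dexamethasone, with estradiol or vehicle. Using log2(marker copies/reference copies), we will report the kinase line's estradiol-minus-vehicle difference minus the parent's, with confidence intervals at each time. Matching declines will not count as kinase activity.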